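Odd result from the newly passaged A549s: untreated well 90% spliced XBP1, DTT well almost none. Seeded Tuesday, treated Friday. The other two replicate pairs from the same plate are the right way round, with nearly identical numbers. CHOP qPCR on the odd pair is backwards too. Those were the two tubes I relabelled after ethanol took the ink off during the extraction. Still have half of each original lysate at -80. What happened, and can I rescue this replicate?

You almost certainly swapped the two tubes when you relabelled them. Both XBP1 and CHOP are reversed, the other pairs behaved, and these are the very tubes that lost their labels. Passaging would not plausibly produce that pattern.

You can very likely rescue it, provided the frozen lysates were set aside with their own reliable labels. Re-extract both, keeping some back if volume allows, make fresh cDNA, and repeat XBP1 and CHOP alongside RNA from one good pair. Repeating the PCR on the existing RNA or cDNA would only reproduce the swap.

If the new preps come out the right way round, use those data, discard the suspect RNA and cDNA, and record what happened. If they are still reversed, the mix-up came earlier, most likely when you collected the lysates or added DTT to the wrong well. Check your plate map and notes, and unless they independently establish which was which, exclude the pair and run another replicate. Do the same if the lysate labels are doubtful, since switching the names on the strength of the expected result would be circular.

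For next time, use ethanol-resistant labels on both lid and side, and keep the tubes in a fixed rack order. If these three pairs were meant as biological replicates, repeat on separate days, because wells from one plate count as technical replicates.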